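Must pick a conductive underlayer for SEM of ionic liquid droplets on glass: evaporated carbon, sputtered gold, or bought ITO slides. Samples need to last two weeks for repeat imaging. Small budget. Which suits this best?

I would buy ITO slides. They are stable well beyond two weeks, conduct reliably, resist lifting under liquid, and are inexpensive when cut into pieces. The droplets will be wetting whichever layer you choose, so keep it the same throughout.

1. For ITO, choose about 10 to 20 ohms per square. Sonicate in detergent, water and isopropanol, dry with nitrogen, and keep the delay before deposition fixed. Find the coated side with a multimeter and connect it to the stub with copper tape.
2. Carbon, about 15 to 20 nm thick, is better if you already have a coater and need a smooth background for very small droplets, where ITO grain can interfere. Keep liquid away from its edges, where it can lift. Ionic liquids can also open the film elsewhere, so keep the dose low and check between droplets for exposed glass each session.
3. Gold is my last choice unless you need that surface specifically. It adheres poorly to glass without chromium or titanium, and its grain and wetting can change with age.

The droplets are more likely to change than the ITO. Store samples flat and covered in a desiccator or dry nitrogen, and start imaging at 2 to 5 kV with low current. The beam can alter ionic liquids, so scratch a locating mark beforehand and compare revisited fields with fresh ones each session. That lets you separate ageing from beam damage.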